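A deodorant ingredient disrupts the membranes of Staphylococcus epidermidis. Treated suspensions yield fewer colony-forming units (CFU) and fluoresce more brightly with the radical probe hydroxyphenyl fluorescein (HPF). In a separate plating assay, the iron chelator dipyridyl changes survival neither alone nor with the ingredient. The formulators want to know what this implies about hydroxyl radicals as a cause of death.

Measure HPF in cells receiving both ingredient and chelator. The need follows from what determines the counts.

At each chelator dose, define killing as L = log10(CFU without ingredient / CFU with ingredient). Suppose chelation prevents an amount P of killing and adds an amount H through interaction. Then L = L₀ − P + H, where L₀ is killing without chelator.

Unchanged survival establishes only that P equals H. The chelator-only tube cannot measure H, which requires both substances. Yet H can be positive, because dipyridyl can increase radical signal, DNA damage and killing under membrane stress. Cancellation remains an inference, and results differ among laboratories, so examine your own pairing.

Collect CFU and HPF for solvent and ingredient at 0, 250 and 500 µM dipyridyl, with three independent cultures and no-dye controls. Falling signal with falling L suggests a radical contribution. Baseline signal with sustained L suggests radicals are unnecessary. Sustained or rising signal settles nothing.

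Finally, eliminate H by omitting chelator and removing oxygen instead. If L is undiminished, killing does not require reactive oxygen.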